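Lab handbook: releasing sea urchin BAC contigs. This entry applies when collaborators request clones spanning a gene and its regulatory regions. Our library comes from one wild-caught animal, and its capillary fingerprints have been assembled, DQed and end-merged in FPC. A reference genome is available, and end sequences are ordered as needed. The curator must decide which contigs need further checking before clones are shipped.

1. Sort contigs by their percentage of questionable (Q) clones, because the DQer leaves strongly supported false joins in place.
2. Inspect those above about 20% first, even if never merged, since chimeras can form in the initial build.
3. Align repeat-masked clone ends, because surviving a stricter rebuild proves little.
4. Split only where two separate regions each anchor at least two clones, as Q clones have other causes.
5. Check random low-Q contigs and late merges for comparison, because this warning's reliability varies between labs.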